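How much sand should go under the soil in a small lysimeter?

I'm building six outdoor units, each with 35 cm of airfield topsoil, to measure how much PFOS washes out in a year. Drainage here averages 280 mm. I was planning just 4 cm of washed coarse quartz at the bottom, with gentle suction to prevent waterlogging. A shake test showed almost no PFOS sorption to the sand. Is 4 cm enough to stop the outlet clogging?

For PFOS, 4 cm is probably already too much. Your shake test checked the grains, but once sand drains it also contains air-water interfaces, where PFOS accumulates. The clean bed will store what the soil releases, making leaching look low.

The drainage needed for breakthrough is D = L(θ + KA). Take thickness L = 4 cm, water content θ ≈ 0.07, interfacial partition coefficient K ≈ 0.15 cm and interfacial area A ≈ 43 cm⁻¹ for well-drained coarse sand. That gives about 65 mm per centimetre, or 260 mm, nearly your entire year. You want perhaps less than a tenth of annual drainage. These inputs have limited support, but even K = 0.03 cm, the low end of the range, misses that target.

I would put the soil straight onto fine stainless mesh over a perforated plate, adding minimal coarse gravel only if essential. That arrangement hasn't been validated, so trickle PFOS and bromide through a spare base at a realistic unsaturated rate and compare their arrival. Flooding it could give a false pass. At dismantling, extract any underlayer with its pore water and add it to your soil and leachate mass balance.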